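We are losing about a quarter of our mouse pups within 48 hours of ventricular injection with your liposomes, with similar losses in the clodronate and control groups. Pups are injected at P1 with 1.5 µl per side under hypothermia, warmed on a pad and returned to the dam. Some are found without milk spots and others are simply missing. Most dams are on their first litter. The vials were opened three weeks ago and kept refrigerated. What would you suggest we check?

The likeliest cause is maternal rejection or failure to nurse after the procedure. Empty stomachs and missing pups, presumably cannibalized, fit this, especially with first-litter dams. Equal losses in both groups argue against clodronate toxicity.

Return pups together only once they are pink, warm and moving, with any blood removed and home bedding rubbed on them. Check for milk spots after two to four hours, disturbing the cage as little as possible. Use proven dams if you can, or have a CD-1 foster ready.

Next, check recovery and injection technique, since dams also reject weak pups. Keep cooling to the few minutes needed, avoid direct contact with ice, and confirm that the pad surface is 35 to 37 °C. Your volume is within the usual range, but deliver it over 30 to 60 seconds per side.

Three weeks of refrigeration should be fine if the vials were handled aseptically and never frozen. Bring each dose to room temperature and mix gently.

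To separate the causes, compare anesthesia alone, PBS injection and control liposomes within a few litters. Losses in all three implicate the dam or cooling. Losses in both injected groups suggest technique, so try 1 µl per side or P2. If only liposome pups die, switch to fresh vials and send us the lot numbers.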